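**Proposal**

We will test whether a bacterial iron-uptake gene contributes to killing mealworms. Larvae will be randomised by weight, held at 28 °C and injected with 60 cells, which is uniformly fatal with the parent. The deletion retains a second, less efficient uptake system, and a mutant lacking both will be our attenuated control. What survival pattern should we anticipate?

**Review**

Larval size would ordinarily concern me, but randomisation deals with it.

The challenge, though, is strong enough to succeed every time, and such tests can succeed with much less than normal activity. Strong immune stimulation similarly hides an enzyme's ability to keep defence proteins off a parasite's compartment, possibly by supplying them in excess. Here the surplus would be bacteria. I suspect that the single deletion will track the parent even if it is impaired, inviting the conclusion that the gene is redundant.

In flies, a few dozen cells can saturate survival assays while severe mutants remain detectable, so your double deletion cannot certify a negative. To check this in mealworms, lower the parent's dose threefold at a time until 5–10% survive. Compare strains there and one step higher, confirm doses by plating, and extend observation to catch late deaths before judging the gene.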